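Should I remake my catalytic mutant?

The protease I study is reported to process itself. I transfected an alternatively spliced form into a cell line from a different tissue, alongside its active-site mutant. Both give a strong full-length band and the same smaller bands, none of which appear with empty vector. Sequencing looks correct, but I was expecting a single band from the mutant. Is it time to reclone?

Test both constructs for cleavage of a known substrate before recloning. If only the wild type cuts it, your mutation worked. An inactive protease keeps its cleavage sites, so cellular enzymes can still fragment it, and your splice form may autolyze far less than the canonical one. Nearly identical lanes can therefore hide very different activities.

Also lyse fresh cells straight into denaturing buffer to exclude damage during extraction, then calculate fragments divided by fragments plus full-length signal. If the inactive mutant matches the wild type, other proteases probably account for most of the processing.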